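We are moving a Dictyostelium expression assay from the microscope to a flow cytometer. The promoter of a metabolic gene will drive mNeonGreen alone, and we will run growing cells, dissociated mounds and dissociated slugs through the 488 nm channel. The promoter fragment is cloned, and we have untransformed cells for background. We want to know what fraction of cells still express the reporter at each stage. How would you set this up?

Drive Achilles from that promoter instead, and collect it in your GFP channel. With nothing attached to its C-terminus, mNeonGreen can go largely dark as slugs form, and a cytometer would score those cells as negative even with the promoter active. In a fusion you could place mNeonGreen before its partner, but your reporter has none.

This behavior is not reported consistently across labs, so test it in your strain. Express each fluorophore from coaA in the same vector, subtract autofluorescence, and compare how much of its growth-stage median each retains in slug cells.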